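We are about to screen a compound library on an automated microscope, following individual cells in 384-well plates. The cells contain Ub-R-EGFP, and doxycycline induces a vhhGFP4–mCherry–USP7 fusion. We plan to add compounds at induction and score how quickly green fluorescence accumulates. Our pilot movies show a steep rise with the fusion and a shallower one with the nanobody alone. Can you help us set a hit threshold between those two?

Fix the construct before setting a threshold. Tightly bound USP7 can stabilize EGFP without cleaving ubiquitin, so fully inhibited wells may brighten almost normally and far outpace your nanobody control.

Replace the binder with vhhGFP4 R35Q, whose weaker grip still delivers the enzyme but makes rescue depend on catalysis. Film active and catalytically dead versions at comparable mCherry, and include FT671 wells. This needs checking in your time-lapse format, so screen only once dead and inhibited fusions both stay dim. Then set the threshold between the active and dead slopes.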